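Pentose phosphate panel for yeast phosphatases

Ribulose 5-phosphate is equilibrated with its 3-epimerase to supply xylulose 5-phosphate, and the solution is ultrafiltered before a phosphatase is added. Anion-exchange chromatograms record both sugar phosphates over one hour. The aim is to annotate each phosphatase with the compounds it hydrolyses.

Only a membrane separates the epimerase from this assay. Traces that cross it can convert a non-substrate into the true substrate, making both peaks fall.

1. Supplement the filtrate with fresh ribulose 5-phosphate and monitor it for an hour without phosphatase. Epimerisation is visible only away from equilibrium.

2. If the ratio drifts back, remove the epimerase differently and repeat, because even traces mislead.

3. Using filtrate that passes, identify the sugars released. Base each annotation on ribulose or xylulose appearing in amounts that match the loss of its phosphate.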